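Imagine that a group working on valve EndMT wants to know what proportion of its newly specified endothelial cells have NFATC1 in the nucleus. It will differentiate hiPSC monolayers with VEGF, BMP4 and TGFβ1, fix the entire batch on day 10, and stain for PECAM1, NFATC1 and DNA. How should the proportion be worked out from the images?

Most people would simply count double-positive cells, and that is correct. Day-10 staining can mislead when it vouches for later controls, since these monolayers can turn mesenchymal uninduced by day 16. That varies between labs, which is why longer assays check untreated wells at their endpoint. Here every cell is fixed on day 10, the very time in question.

Each PECAM1-positive cell contributes one nucleus to a total, N. Those with nuclear NFATC1 form a subset, n. The proportion is therefore n/N, so calculate it per well and report the day-10 mean.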